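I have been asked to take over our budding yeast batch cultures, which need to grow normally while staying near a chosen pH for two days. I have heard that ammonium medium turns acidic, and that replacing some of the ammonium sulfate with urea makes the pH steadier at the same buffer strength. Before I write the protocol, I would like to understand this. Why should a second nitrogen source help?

Probably urea use offsets the acid released by ammonium use. That explanation is only likely, but the benefit is established. Ammonium medium falls to about pH 3.5, while unbuffered urea-only medium drifts upward and lags badly. I cannot just buffer heavily either, since even 35 mM citrate-phosphate causes a long lag at pH 7. The mixture grows normally and loses at most about half a unit in two days. I will use 2.5 g/L each of ammonium sulfate and urea with one-tenth-strength citrate-phosphate, filter-sterilize it, and record the harvest pH.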